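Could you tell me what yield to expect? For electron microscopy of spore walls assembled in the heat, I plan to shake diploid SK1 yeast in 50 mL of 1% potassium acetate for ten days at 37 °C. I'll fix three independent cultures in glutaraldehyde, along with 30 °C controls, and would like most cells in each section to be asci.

You are counting on a routine method at the extreme of an organism's range. Out there, what cells can accomplish may depend heavily on how they are cultured. In your hot flasks, expect only about one cell in twenty to sporulate. The sections would show mostly unsporulated cells, tempting you to conclude that SK1 can barely build spores at that temperature.

Yet on solid medium it reaches around 90%, counting incomplete asci. The upper limit for sporulation shifts with the method, though the cause is unknown. Keep 37 °C and move both conditions to plates. Resuspend a 5 mL YPD overnight culture in 450 µL water, and spread 150 µL on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. After ten days, scrape the lawn into water and check the yield before fixing.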